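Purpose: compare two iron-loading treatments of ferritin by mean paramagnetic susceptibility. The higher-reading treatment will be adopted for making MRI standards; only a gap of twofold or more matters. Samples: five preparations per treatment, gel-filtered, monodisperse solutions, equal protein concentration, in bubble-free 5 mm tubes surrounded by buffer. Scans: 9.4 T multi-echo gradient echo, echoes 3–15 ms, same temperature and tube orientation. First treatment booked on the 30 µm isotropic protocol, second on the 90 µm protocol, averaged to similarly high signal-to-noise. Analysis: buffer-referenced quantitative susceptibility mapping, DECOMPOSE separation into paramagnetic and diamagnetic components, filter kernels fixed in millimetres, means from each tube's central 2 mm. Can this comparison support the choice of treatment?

Treatment is completely confounded with voxel size, so the question is whether resolution could create or conceal a twofold gap. DECOMPOSE infers its components from the signal evolution within each voxel. In tissue, changing voxel size changes which sources are mixed together and can alter the result. Here, however, ferritin particles about 12 nm across are uniformly dispersed, so both voxel sizes sample the same mixture. Gel filtration and the absence of bubbles remove the larger structures that might behave differently.

Partial volume at the wall should contribute little, since the measured region lies roughly 15 coarse voxels inside it. Kernels fixed in millimetres keep filtering comparable, while matched temperature, orientation, referencing and signal-to-noise cover the other main sources of bias.

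A subtler difference is that the stronger readout gradients at 30 µm cause diffusion attenuation, which can accumulate along the echo train and resemble relaxation. For freely diffusing water, I estimate an added decay rate of roughly 5 to 10 per second, against about 1 at 90 µm. Referencing the susceptibility map to buffer would not remove this. But the model's decay constant at 9.4 T is about 1,000 per second per ppm, so the error should be of order 0.01 ppm. By comparison, just 1 mg/mL of ferritin carrying 1,000 iron atoms per molecule gives around 0.15 ppm. At loadings useful for MRI standards, the bias should fall far short of twofold.

Ferritin's relaxation may also depart from the model's static dephasing assumption, but that affects absolute values under either protocol and does not favour one voxel size. Five preparations per treatment will show whether a large gap exceeds preparation scatter.

The comparison can support the choice at the stated twofold threshold, and the scans should go ahead as booked.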